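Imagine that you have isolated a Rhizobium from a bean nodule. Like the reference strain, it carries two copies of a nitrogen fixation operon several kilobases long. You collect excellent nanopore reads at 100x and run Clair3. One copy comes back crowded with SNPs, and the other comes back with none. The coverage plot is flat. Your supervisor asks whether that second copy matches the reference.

Your answer should be, "It is still unresolved." When long duplicates are thick with variants, reads can land on the wrong twin. Each copy loses some and gains some, so coverage looks fine, but the vote at a real SNP splits and most callers say nothing. So look at the votes themselves, the allele fractions. Run Medaka, which may rescue those sites, though the evidence is sparse. Then settle it using reads that stretch well into unique neighbouring DNA. Count them, check that they agree, and compare their consensus with the reference.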